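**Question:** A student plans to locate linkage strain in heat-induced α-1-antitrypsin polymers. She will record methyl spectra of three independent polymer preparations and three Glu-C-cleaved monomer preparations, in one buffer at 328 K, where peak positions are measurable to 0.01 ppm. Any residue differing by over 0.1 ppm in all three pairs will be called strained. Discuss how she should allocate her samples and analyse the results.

**Model answer:** Broad polymer lines might seem the chief obstacle, but her threshold is ten times the uncertainty in peak position.

More important is that every reference is made in the same way. Replication exposes random variation, whereas an offset built into the control recurs each time and gains credibility by doing so.

Her offset comes from Glu-C, which cleaves at P5–P4. With four fewer residues inserted, methyls around the base of sheet A move by up to about 0.3 ppm. The larger shifts can pass her test in every pair, and she would report strain that the polymer doesn't have.

She should therefore spend her reference protein on cleavage at P1–P1′ by chymotrypsin, allowing for heavy losses to covalent complex. The schedule needs a pilot, an overnight digest at 37 °C with about 1:1.5 enzyme to antitrypsin by moles, an inhibitor quench and anion exchange. One Glu-C preparation is worth keeping for assignment and comparison. She should calculate Δδ = √[ΔδH² + (ΔδC/4)²] against each reference, attribute differences seen only with Glu-C to strand length, and apply her threshold to the chymotrypsin comparison alone.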